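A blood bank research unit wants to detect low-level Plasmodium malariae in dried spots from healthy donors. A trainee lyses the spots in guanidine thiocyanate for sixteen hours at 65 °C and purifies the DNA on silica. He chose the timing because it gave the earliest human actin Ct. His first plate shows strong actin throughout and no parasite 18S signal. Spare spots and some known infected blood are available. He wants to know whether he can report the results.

**Question 1. Does strong actin establish that these donors are negative?**

No. It shows only that human DNA was recovered and amplified. In low-density P. falciparum spots, overnight heating in this buffer can improve host recovery while leaving the parasite undetectable. Tuning the extraction on actin can therefore select the worst condition for the real target. The cause is unknown, and the observation comes from a single laboratory. Whether P. malariae behaves likewise needs checking, so his negatives are unconfirmed.

**Question 2. How should he extract the spare spots?**

The essential change is to shorten lysis. He should mix 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, adjusted to pH 6.0–6.5. The salt, alcohol content and pH should be followed closely, because departures can hurt parasite recovery without a warning from actin.

He should give the spots one hour of shaking at 65 °C and immediately bind, wash and elute. Two hours is an option for a long amplicon, but a short 18S target is not expected to gain. Spots that cannot be finished that day should stay dry. A blank and a weak parasite-positive spot must accompany each batch from lysis onward, and failure of the positive invalidates the negatives.

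**Question 3. How can he find out whether the timing matters for his species?**

He should dilute the infected blood into uninfected blood and prepare identical low-density spots. At least three get one hour and at least three get sixteen hours, followed by duplicate parasite reactions. With efficient amplification, the relative yield is roughly 2^(short-lysis Ct − long-lysis Ct). A five-cycle delay would mean about one thirty-second of the yield, while no signal gives only a lower bound on the loss. He should confirm the chosen timing in his final screening assay and record his own control values.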